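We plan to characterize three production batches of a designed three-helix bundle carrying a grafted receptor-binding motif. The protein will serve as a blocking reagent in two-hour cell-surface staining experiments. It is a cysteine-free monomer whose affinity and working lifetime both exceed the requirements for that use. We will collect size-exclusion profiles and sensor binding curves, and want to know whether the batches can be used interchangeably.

The existing sequence will be retained. When a folded helical graft binds poorly, it is worth screening single disulfides across the bundle, including a distant one, because a far-end pair can raise apparent affinity more than tenfold in a three-helix design. This monomer already binds and lasts well enough for its job. Extra cysteines would bring a risk of mispairing with no needed benefit, so the analysis will be a routine batch comparison.

Before collecting data, we will set acceptance limits for monomer content and affinity from the needs of the staining protocol. Each batch will be checked by size exclusion, have its concentration determined, and be measured in replicate over the same dilution series. The natural ligand will be the positive control, and its failure will trigger assay repair and a repeat run.

We will subtract reference signals, fit all batches with the same binding model, and report estimates with their uncertainty. Any affinity quoted outside this comparison will first be confirmed in solution. Batches within the limits will be released as interchangeable.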